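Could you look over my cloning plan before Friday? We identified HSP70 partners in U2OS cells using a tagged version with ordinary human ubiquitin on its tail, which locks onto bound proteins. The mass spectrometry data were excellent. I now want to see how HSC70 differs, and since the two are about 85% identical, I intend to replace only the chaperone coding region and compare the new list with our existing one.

Change the ubiquitin to K48R in both constructs, and rerun HSP70 so the comparison is matched. Your simple swap would probably yield almost no HSC70 partners, although HSP70 tolerates wild-type ubiquitin. The likely cause is that chains on lysine 48 mark HSC70 and its captives for destruction.

Give each rebuilt bait a control missing ubiquitin's last two glycines, and confirm that only the active version forms a conjugate ladder. This advice rests on one cell line and an inferred mechanism, so check that your pulldowns recover HOP, HIP and HSP90.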